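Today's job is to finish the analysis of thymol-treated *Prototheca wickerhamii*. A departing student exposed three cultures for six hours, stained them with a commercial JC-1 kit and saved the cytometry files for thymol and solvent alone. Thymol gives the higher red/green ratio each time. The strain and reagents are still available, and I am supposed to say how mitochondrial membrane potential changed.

I am tempted to write "hyperpolarization," but nothing in these files shows what depolarized cells look like. In this species even the uncoupler CCCP can push the ratio upward. That observation is narrow and unexplained, so I need to check our strain. Agreement among replicates cannot answer it.

My priority is a repeat with solvent, thymol and several CCCP concentrations, all stained identically, plus dye-free samples for background. After subtraction, I will inspect each channel and divide every red/green ratio by its solvent partner.

I will read CCCP first. If it lands well under 1, the conventional interpretation stands provisionally, pending another potential probe with its own working uncoupler control. Otherwise I assign no direction, even if thymol and CCCP look alike.

Separate propidium iodide and DCFH-DA aliquots, at the same dose and six hours, will check for leakiness and oxidation, though neither supplies a direction.

For now I will write: "Thymol increased the JC-1 ratio, which may reflect mitochondrial perturbation. The assay was unvalidated here and has behaved paradoxically in this species."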